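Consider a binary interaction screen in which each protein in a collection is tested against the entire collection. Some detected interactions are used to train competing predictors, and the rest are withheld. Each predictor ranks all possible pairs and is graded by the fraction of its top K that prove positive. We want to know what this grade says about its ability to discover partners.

Count each list's self-pairs, then exclude them from candidates and withheld positives and rescore a fresh top K, omitting training pairs. The reason follows from counting.

N proteins offer N self-pairs and N(N−1)/2 others. With S and E positives respectively, the base rates are S/N and E/[N(N−1)/2]. Many proteins bind themselves but few bind any given stranger, so the first is much larger.

If self-pairs form a fraction f of a list, then

precision = f × (self-pair precision) + (1 − f) × (other-pair precision).

As f approaches one, partner finding stops contributing, even in fresh assays. Models must therefore be compared on each component separately.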